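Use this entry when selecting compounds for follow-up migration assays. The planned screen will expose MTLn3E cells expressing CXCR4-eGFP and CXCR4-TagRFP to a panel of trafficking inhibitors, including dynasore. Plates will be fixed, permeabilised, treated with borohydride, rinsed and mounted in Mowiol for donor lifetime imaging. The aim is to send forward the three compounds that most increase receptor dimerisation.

Take dynasore off the panel, and check every remaining compound for added fluorescence before ranking it. Under this protocol, dynasore treatment brightens both channels and reduces the apparent donor lifetime to roughly a third. It would look like an outstanding hit, given that ligand-driven dimerisation trims the lifetime by only about a tenth.

1. Cover dynamin with knockdown, a dominant-negative construct or another inhibitor that passes steps 2 to 4. Confirm that internalisation stops, because clean optics do not show that a block works.
2. Set up cell-free, untransfected and donor-only wells for each compound and its vehicle. These reveal, respectively, light arising without cells, light in unlabelled cells and lifetime changes that need no acceptor.
3. Record lifetime and raw intensity in both channels before fixation and after mounting. The second reading matters because processing could leave or create fluorescent material.
4. Set aside compounds that add light or shorten the donor-only lifetime. Faint signals count: a contaminant supplying 15% of the photons at a third of the donor's lifetime imitates about 10% FRET.
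5. Accept a rescue by washing, changed processing or background fitting only when it brings back the vehicle donor-only lifetime. Simply using a drug-treated reference may fail, because dim cells contain a larger share of stray light.
6. Screen the cleared compounds and calculate E = 1 − τDA/τD, using donor lifetimes with acceptor (τDA) and without it (τD) from the same row. This handles drift, though it cannot remove drug fluorescence.
7. Where polarisation optics are fitted, excite the donor and measure acceptor anisotropy, r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp). Ipar and Iperp are the parallel and perpendicular intensities, and G corrects for unequal detection. True FRET lowers both r and lifetime, whereas dynasore raises r. Treat disagreement as a probable artefact and look for glow between cells. Agreement can miss weak contamination, so it does not replace the blanks.
8. Send forward the three compounds with clean blanks and the largest increases in E over vehicle.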